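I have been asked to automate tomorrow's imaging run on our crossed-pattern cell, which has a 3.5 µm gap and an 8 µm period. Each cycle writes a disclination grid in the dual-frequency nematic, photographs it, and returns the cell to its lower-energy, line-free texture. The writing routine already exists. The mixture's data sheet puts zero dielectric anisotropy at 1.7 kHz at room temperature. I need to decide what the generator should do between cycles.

A burst at 500 Hz would be easiest to program. But would standing the director upright actually remove the grid? There is a barrier between the textures, and enough structure could survive for patches to reappear at zero field. Even 20 Vrms would not guarantee a fresh start.

So I need to break the lines before aligning the bulk. Near crossover the director fluctuates strongly, which does that job. I will program a descent from 5 kHz to 1 kHz at a steady 8 Vrms, initially over thirty seconds. Parking at 1.7 kHz would be risky, because writing can warm the cell and push the crossover upward. After the descent I will stay at 1 kHz until the cell is mostly upright with no lines, then cut the output.

My timing is a guess, since no best sweep speed is known. Today I will run several cycles by hand and inspect each relaxed texture with the polarizers in and out. If periodic patches remain, I will lengthen the sweep or add a little voltage.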